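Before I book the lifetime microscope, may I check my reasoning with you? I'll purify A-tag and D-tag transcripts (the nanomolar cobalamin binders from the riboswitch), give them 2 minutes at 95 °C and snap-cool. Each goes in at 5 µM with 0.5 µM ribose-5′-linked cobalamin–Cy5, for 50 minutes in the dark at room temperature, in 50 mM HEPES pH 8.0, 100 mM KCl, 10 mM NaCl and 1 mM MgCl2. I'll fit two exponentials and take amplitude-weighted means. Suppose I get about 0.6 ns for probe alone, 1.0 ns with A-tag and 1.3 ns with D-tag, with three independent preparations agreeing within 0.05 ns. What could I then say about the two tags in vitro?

I first wonder whether the tags could give the same bound lifetime but bind different fractions of the probe, since that wouldn't cancel between samples. If both complexes were really 1.3 ns, an amplitude-weighted 1.0 ns would mean A-tag bound only about 57%. That requires a dissociation constant of roughly 3.5 µM, or over 90% of the RNA being inactive. With nanomolar binders in tenfold excess and 50 minutes in magnesium, neither seems likely. Even half-folded RNA with a 100 nM dissociation constant would bind about 95%.

I also notice that the reference lacks RNA altogether, so nonspecific contacts might lengthen the Cy5 lifetime. But 5 µM RNA barely changes viscosity, the salt screens weak attraction, and nearly all the probe will occupy its specific site. Dye contacts within that complex are part of the tag's effect.

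I'd therefore conclude that both tags lengthen this probe's mean lifetime in this buffer, A-tag about 1.7-fold and D-tag about 2.2-fold. Their 0.3 ns separation is six times your preparation spread, so they are clearly distinguishable in vitro. This fits reduced cobalamin quenching on binding, although the lifetimes alone don't separate that from restricted Cy5 photoisomerisation. I'd book the microscope.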